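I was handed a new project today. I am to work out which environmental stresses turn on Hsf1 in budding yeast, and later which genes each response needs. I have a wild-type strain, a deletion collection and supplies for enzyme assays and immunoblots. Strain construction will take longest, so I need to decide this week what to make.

Most people would validate one reporter with heat, screen, and confirm with another. But synthetic HSE-lacZ can see peroxide and barely notice glucose starvation, while GFP-tagged Hsp26 and Btn2 can have those sensitivities swapped. I could end up throwing away both responses.

So I will make both types and try each against every stress in growing wild-type cells, over several doses and times. Any reproducible rise over matched mock counts as a candidate and picks my reporter for that stress's deletions. Published experience is inconsistent, so I must map the gaps myself.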